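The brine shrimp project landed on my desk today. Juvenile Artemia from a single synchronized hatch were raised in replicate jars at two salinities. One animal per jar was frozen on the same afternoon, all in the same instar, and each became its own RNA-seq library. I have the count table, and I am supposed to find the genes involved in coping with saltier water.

My first impulse is to contrast the salinities directly, but these animals molt, and a shared instar doesn't tell me how close each was to shedding. If salt slows them slightly, premolt genes will look repressed, however many jars we used.

In Daphnia I would read phase from kkv and nvd1, which peak in premolt. That rests on one clone and may not transfer, so I'll find the Artemia orthologs and check them in animals collected at known times after molting.

If they hold up, I'll color a principal component plot of about 500 highly variable genes by each marker, assign sub-stages to any matching clusters, and count the salinities in each. Only sub-stages with replicates of both get compared, and I'll list what I drop. The first principal component of the markers' variance-stabilized counts becomes my phase covariate, for a likelihood-ratio test of `~ phase + salinity` against `~ phase`.

Should the groups share no range of scores, I'll have to say that these libraries cannot separate salt response from molt timing.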